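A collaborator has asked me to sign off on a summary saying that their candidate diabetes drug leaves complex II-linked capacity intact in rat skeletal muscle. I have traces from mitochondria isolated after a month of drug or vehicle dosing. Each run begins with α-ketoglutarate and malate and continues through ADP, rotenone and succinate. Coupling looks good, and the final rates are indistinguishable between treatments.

I can't approve that yet, because both sets of mitochondria might be inhibited. Starting on α-ketoglutarate can hold succinate respiration down even with rotenone present, probably through oxaloacetate acting on complex II, and that could bury a drug effect.

I'll request runs without α-ketoglutarate, using 10 mM glutamate to clear oxaloacetate, plus 2 mM malate and the same later additions. Those succinate plateaus will decide the claim. Muscle may behave differently from brain, where this effect is known, so I'll ask for the original mixture alongside on every preparation.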